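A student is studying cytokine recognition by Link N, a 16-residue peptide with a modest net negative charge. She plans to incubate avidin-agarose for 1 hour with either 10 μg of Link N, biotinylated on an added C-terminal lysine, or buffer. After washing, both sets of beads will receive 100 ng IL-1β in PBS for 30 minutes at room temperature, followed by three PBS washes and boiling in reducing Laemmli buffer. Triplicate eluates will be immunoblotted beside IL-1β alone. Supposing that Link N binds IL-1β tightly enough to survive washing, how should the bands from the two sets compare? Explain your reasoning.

The Link N beads should give a clear IL-1β band at about 17 kDa in all three replicates, level with the band in the IL-1β-only lane. The buffer-treated beads should give a much fainter band or none.

Biotin binds avidin so tightly that the peptide stays on the beads throughout the washes. Ten micrograms of a peptide of roughly 2 kDa is around 4 to 5 nmol, whereas 100 ng of IL-1β is about 6 pmol. Even if the beads capture only part of the peptide, it will be in large excess over the cytokine. Given binding that survives washing, a readily detectable share of the IL-1β will remain on these beads. Boiling in reducing Laemmli buffer then disrupts the interaction and releases the cytokine, which runs at its usual size. The IL-1β-only lane confirms the band's position and that the antibody works.

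Could IL-1β simply stick to the beads or to any tagged, charged peptide? Both sets contain the same avidin and agarose, so that background would appear in both and would not explain a strong difference between them. The biotin is largely buried in avidin's binding pocket, leaving little for the cytokine to contact. General electrostatic attraction is also an unlikely source of a strong band: IL-1β is near neutral to slightly negative at pH 7.4, the peptide is modestly negative, and the salt in PBS screens weak charge interactions. Loosely associated protein should mostly be lost in the three washes.

The student should therefore see reproducible enrichment of IL-1β on the Link N beads, reflecting its binding to the immobilised peptide.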